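A drug molecule lies flipped in a computer model of its receptor. Modellers who accept only the pose seen in crystals would delete that model, although it can be the best at finding other active compounds, possibly because its pocket suits them better. In general, a filter that demands the textbook appearance removes good but atypical candidates before anything else can vouch for them.

**Exercise**

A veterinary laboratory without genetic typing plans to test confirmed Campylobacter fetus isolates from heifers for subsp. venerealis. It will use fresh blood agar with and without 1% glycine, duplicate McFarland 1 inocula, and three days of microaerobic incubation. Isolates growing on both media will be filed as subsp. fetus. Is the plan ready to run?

**Solution**

One expected behaviour, failure to grow, determines which isolates remain candidates, so any true case behaving otherwise is dismissed unexamined. Inhibition corresponds to the crystal pose, and a tolerant venerealis strain to the flipped model. A notifiable infection could therefore go unreported.

The plan needs changing. Subsp. venerealis, including biovar intermedius, can tolerate 1.1% glycine, so growth at 1% does not identify fetus. A reasonable, though unvalidated, series is 0, 1.0, 1.1, 1.2, 1.3 and 1.5% (w/v), calculated on the final volume including blood. Verify the cutoff with genetically typed fetus, venerealis and intermedius controls, and add H2S and selenite tests. File an isolate as presumptive fetus only if both are positive and it grows above 1.1%.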